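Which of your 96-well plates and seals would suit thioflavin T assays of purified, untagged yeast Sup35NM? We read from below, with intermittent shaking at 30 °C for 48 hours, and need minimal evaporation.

I would use a black, clear flat-bottom polystyrene plate with a nonbinding surface, which limits protein adsorption. I can't confirm stock or catalogue numbers here, but Corning NBS and Greiner nonbinding µClear plates both suit. Choose a half-area version if protein is scarce.

Since you read from below, seal with adhesive aluminum foil, pressed firmly around every well. Clear qPCR film is better if you want to inspect for bubbles. Avoid breathable seals.

Use 100 to 150 µL per standard well with about 20 µM thioflavin T, and fill the outer wells with buffer. Preheat the reader and read every 5 to 10 minutes at about 440 nm excitation and 485 nm emission. Keep plate type and shaking constant, because both affect lag time.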